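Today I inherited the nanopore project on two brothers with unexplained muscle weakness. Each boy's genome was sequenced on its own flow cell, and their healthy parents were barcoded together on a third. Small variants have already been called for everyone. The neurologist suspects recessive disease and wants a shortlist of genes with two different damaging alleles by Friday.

If I insist on a call from each parent, one overlooked allele will cost me the gene, and shallower nanopore data make that easy near homopolymers. I'll draw the shortlist from the boys, taking any gene with two rare heterozygous coding or splice-region variants in both. Parental genotypes come afterward, for ordering and phasing. Wherever neither parent has a call, I'll compare their raw alignments with their sons', even at confident reference genotypes. Matching reads argue for inheritance, and too few reads mean the pair stays until Sanger sequencing decides.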